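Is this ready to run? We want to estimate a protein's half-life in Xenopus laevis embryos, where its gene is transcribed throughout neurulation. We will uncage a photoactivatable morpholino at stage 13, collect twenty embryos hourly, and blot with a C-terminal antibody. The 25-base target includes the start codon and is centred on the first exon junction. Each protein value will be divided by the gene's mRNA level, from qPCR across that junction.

The division assumes that your inhibitor leaves the denominator alone. However, an inhibitor matched to a mature product may also recognise parts of the unfinished one. Even a partial grip beside a processing site can reduce the supply of product, probably because the processing enzymes lose access.

In your embryos, fresh pre-mRNA will keep offering half of the target at each end of intron 1. If that intron stays in, your qPCR signal will fall. Dividing falling protein by falling mRNA would flatten the decay curve and make the protein look longer-lived than it is.

So normalise the blot to total protein, and do a pilot before calling this a pure translation block. About 12 consecutive matching bases can suffice for a morpholino across a junction to cause intron retention. The evidence is narrow, so yours may or may not do so. Moving wholly into an internal exon would risk skipping instead, even over the start codon.

Uncage at the working dose and run RT-PCR across the junction, extending to exon 3, if there is one, to reveal skipping too. A retained product will be larger by the intron's length, so add an intronic primer if that is too long to amplify. It should withstand DNase, disappear without reverse transcriptase and exceed the level in control-injected siblings. Sequence it, and follow the correctly spliced message against an unrelated reference transcript.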